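If you studied metal export in bacteria, you'd expect that adding more unlabelled metal would flush a radioactive tracer out faster. But near the dose that inhibits growth, the tracer can leave more slowly, perhaps because the cells are impaired, perhaps because it gets diluted inside them.

Or take an antibody that shows where blood-vessel cells release a protein. It also pins that protein in place, and together with an actin drug it makes secretory granules fuse into each other, probably by obstructing membrane recycling. Both times, the measuring reagent has joined the experiment.

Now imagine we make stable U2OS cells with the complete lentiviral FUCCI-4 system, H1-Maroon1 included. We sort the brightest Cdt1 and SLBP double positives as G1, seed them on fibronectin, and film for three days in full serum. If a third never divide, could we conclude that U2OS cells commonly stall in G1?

Again, everything we watch has a probe inside its working parts, so the behaviour may be partly our doing. For metal or antibody, read tagged histone, and for export or secretion, read division. Stable H1-Maroon1 can impair U2OS proliferation, though the evidence is modest and we don't know why. Our gate compounds the trouble, since those brightest cells are often quiescent or senescent already. We'd overestimate natural stalling.

So cut H1-Maroon1 out before packaging. Cdt1, SLBP and Geminin give you G1, S and G2 without it. Check growth against the parental line, leave the brightest double positives behind, and collect Geminin-low cells with moderate SLBP and modest Cdt1. Most of those should complete a cycle within about 32 hours.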